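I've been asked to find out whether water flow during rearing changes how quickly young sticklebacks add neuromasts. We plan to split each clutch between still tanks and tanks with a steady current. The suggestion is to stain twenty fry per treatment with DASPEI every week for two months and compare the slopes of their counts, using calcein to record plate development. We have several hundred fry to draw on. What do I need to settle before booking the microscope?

A DASPEI count includes only the neuromasts that label, and in developing sticklebacks labelling becomes unreliable with repeated staining. That rests on anecdote, and labs get differing results, but it matters for my slopes. Missed neuromasts would look like slower addition and could distort the flow comparison.

I'll therefore draw fresh fry from each tank at each sampling date, covering a range of sizes. They'll get 0.2% calcein in zebrafish embryo medium for 10 minutes and, one to two days later, 0.025% DASPEI in embryo medium for 15 minutes. After scoring, they leave the experiment. Plate histories can come from separate, individually housed fish, since calcein alone can be repeated weekly.

To see whether the effect occurs here, I'll also give a pilot group DASPEI weekly for the full two months. Each week I'll compare its counts and brightness with those of stage-matched siblings stained for the first time, keeping handling, anaesthesia and imaging identical.

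I lose individual slopes, but my question concerns treatment averages and we have fry to spare. I'll compare count against size between flow treatments using once-stained fish.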